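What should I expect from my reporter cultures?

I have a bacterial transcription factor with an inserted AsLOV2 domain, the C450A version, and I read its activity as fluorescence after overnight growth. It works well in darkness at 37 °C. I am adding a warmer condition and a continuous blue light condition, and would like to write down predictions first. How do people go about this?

Start by multiplying your irradiance in W/m² by the exposure in seconds. Around 350 kJ/m², which is only 6 W/m² for 16 hours, is enough to switch a C450A hybrid in shaken culture. If your schedule is comparable, write down "off" for the illuminated condition, just as you would for 41 °C.

The tempting prediction is "same as dark", since the mutant lacks the cysteine that bonds to the flavin. That holds for a few minutes on the bench. Over hours, the protein can reach a lit-like conformation anyway, most likely because light reduces the flavin. Pencil in a drop of tenfold or more, a first guess based on what heat does.

To test it, divide fluorescence by culture density and take the ratio of the 37 °C dark value to each treated value. The factor without its insert should stay high, while the hybrid approaches a strain lacking the factor. Check that the lamp isn't warming the medium.

The evidence covers one transcription factor and the minimum dose is unknown, so try shorter exposures too.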